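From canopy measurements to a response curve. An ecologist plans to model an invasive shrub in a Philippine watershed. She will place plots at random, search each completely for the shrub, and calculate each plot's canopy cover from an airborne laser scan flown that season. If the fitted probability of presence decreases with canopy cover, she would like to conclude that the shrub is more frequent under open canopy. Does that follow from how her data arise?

Start with the predictor. A consensus land cover score depends on both cover and agreement among source maps, so a low value has two meanings and a falling curve is ambiguous.

Her predictor is instead c = canopy first returns / all first returns. No maps are combined, so low c means open canopy.

Next take the response. Random, fully searched plots make recorded presence independent of where collectors like to go.

The curve therefore estimates occurrence at each level of actual cover. She should read it normally and report that the shrub is more frequent under open canopy.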